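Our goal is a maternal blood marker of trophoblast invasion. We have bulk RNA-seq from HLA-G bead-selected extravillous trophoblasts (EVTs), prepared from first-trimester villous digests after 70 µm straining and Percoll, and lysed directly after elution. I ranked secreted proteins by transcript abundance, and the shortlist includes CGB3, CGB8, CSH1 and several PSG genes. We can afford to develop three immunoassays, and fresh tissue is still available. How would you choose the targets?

First establish which cells supplied those transcripts. HLA-G selection also brings along weakly positive fragments of syncytiotrophoblast, the hormone-secreting layer that faces maternal blood. A target drawn from that RNA could track the syncytium and tell you little about invasion. If a multinucleated fragment holds ten times an EVT's RNA, one fragment per twenty objects would contribute about a third of the total.

Your existing lysates cannot be cleaned, and deleting every hormone gene would be wrong because EVTs do express CSH1 and several PSGs. Rebuild the ranking from new tissue.

1. Run your usual selection, ending with about 1 mL of ice-cold eluate.
2. Examine a portion with Hoechst and bright field. Across several hundred objects, record the number and width of mononucleated cells and of fragments, which are usually 25–80 µm wide with multiple nuclei.
3. Separate the two by size with a micropipette from a shallow layer in a dish. Keep both, because your choice of targets rests on this pair of samples.
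4. Check 600 objects from the small-cell pool. If none is a fragment, contamination is under roughly 0.5% with 95% confidence. Stain a spare portion for HLA-G and hCGβ.
5. Centrifuge each pool at 300 × g for 5 minutes at 4°C. Wash with 1 mL of cold PBS, centrifuge again, aspirate and lyse without delay.
6. Sequence both pools from each donor. Confirm that the EVTs are high in HLA-G and MMP2 and far lower in CGB genes than the fragments. Screen VIM, CD68 and HBB for other carryover.
7. Rank secreted candidates by consistent enrichment in EVTs over their matched fragments, and then by abundance.

Treat the CGB candidates as doubtful meanwhile. This co-purification has not been widely examined and probably varies with digestion, so let your own counts and paired profiles decide where the money goes.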